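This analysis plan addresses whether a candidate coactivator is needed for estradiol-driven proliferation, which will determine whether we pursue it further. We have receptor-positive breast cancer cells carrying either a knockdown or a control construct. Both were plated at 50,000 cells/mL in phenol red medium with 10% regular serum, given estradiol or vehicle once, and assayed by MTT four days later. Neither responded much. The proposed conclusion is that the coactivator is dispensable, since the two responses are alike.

The control cells barely responded after four days in dense, unchanged culture, so there was almost no effect for knockdown to reduce. Secreted factors accumulating under those conditions can mask estradiol stimulation. Receptor saturation is less likely, given roughly 7 pM estradiol from serum and little activity from phenol red.

We will therefore base the decision on new plates seeded near 10,000 cells/mL. Following overnight attachment, and every 24 hours thereafter, all wells will be drained and refilled with fresh medium containing 1 nM estradiol or matched vehicle. Supplementing the existing medium is not an acceptable substitute, because the factors would remain.

As the benefit is thinly documented and varies among subclones, a pilot will compare replaced and unchanged medium in both populations, at two densities and two time points.

Each population's response will be (treated − blank)/(its own vehicle − blank), confirmed by cell counts. The primary endpoint will be the difference in log response between knockdown and control across independent experiments. We will interpret it only if subconfluent control cells show sustained stimulation.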